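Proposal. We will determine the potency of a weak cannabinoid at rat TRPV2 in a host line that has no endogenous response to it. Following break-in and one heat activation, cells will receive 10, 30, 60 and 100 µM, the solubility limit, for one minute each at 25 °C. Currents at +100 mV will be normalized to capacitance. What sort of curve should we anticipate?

Review. Readers will ask about native channels, but the unresponsive host answers that. My concern is the treatment of an end-of-interval reading as a final value. In any slowly relaxing system these differ, and a treatment that boosts amplitude gives no assurance that the gap has closed.

Heat does strongly sensitize this channel. Yet, for reasons still unexplained, cannabinoid currents at 25 °C can be well short of their plateau minutes later. I would anticipate measurable currents that are all too small, and a fitted EC50 that changes with application length. It would be mistaken for a property of the compound.

Please address speed as well as sensitization. Specify a single agonist-free ramp to about 60 °C, then hold the perfusate at 42 °C, beneath the activation threshold, for the baseline and all four concentrations. Replace the one-minute rule with a requirement for a plateau, subtract the warm baseline, and describe the EC50 as an apparent value for heat-primed channels at 42 °C.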